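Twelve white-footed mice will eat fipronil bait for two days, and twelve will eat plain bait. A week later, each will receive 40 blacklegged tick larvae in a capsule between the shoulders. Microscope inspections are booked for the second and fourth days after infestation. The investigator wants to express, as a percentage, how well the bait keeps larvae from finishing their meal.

Suppose a larva completes feeding with probability p on a control mouse and q on a baited mouse. The fraction of meals prevented is 1 − q/p. Expected yields of replete larvae are C = 40p and T = 40q, so percentage efficacy is 100 × (C − T) / C.

Everything therefore depends on observing T. A fall in attachment is a poor substitute, since hidden feeders never enter the count and newly seen larvae offset those leaving among the attached dead. If these effects erase the fall, the formula returns 100% regardless of actual survival. When control is incomplete, the overstatement may be roughly ten to twenty points. Evidence for that size is thin, so compare both calculations yourself instead of applying a correction.

To obtain C and T, cage mice singly over water and retrieve replete larvae twice daily, from infestation through day 4 or until feeding finishes, whichever is later. Unequal losses distort the ratio, so compare the share of applied larvae accounted for in each group.

Since q varies with bait intake, report every mouse's yield. Finally, since feeding does not guarantee development, substitute nymph counts after about eight weeks.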